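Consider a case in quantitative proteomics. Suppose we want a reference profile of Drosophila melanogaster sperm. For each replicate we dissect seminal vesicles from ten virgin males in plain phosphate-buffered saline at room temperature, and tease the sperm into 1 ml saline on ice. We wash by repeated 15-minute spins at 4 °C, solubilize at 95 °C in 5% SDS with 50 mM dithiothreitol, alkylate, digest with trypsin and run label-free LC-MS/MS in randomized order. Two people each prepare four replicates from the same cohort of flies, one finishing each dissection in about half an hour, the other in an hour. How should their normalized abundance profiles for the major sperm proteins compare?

The main thing that could separate your two operators is proteolysis, since there are no inhibitors and one preparation spends an extra half hour at room temperature. If vesicles are collected steadily, the average one waits roughly 15 versus 30 minutes, and less if its sperm go straight onto ice. For that extra 15 minutes to remove even 20% of a protein, its half-life would have to be about 45 minutes.

That is implausibly fast for the major proteins here. Tubulins, other axonemal components and the proteins of the mitochondrial derivative are packed into stable structures inside cells built to survive days to weeks of storage. Seminal vesicle sperm have not yet been mixed with accessory gland secretions, and any proteases from nicked gut or glands are heavily diluted. A microlitre of carryover into 1 ml falls a thousandfold, cooling slows activity several times more, and each wash removes more enzyme. Hot SDS then inactivates what remains. Even a clipped protein will usually stay in the pellet and yield most of the same tryptic peptides.

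You might also lose soluble proteins from sperm broken during teasing. However, both people use the same washes, totalling perhaps 30–45 minutes, so this loss should be largely shared. Differences in overall sperm recovery will mostly normalize out.

I would expect the two sets of profiles to agree closely for the major sperm proteins, with differences comparable to ordinary replicate scatter and no systematic depletion in the slower dissections. You can reasonably combine all eight replicates for your reference profile.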